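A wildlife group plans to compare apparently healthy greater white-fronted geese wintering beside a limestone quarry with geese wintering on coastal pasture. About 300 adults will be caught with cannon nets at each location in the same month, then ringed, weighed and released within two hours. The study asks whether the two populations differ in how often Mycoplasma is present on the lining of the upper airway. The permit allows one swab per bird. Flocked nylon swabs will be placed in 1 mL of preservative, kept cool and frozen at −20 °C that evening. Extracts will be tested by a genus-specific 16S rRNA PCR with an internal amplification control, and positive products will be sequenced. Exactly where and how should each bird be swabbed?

With one swab, we want a site that is true airway lining and that we can reach identically in about 600 birds. The choanal cleft, the slit in the roof of the mouth that opens into the nasal passages, is the usual candidate, so let's see whether anything here counts against it.

We could try the trachea, but entering the glottis of a struggling goose is harder to standardise and carries more risk of injury, and our question concerns carriage in the upper airway. A general mouth swab would collect more food and saliva. The cloaca can carry goose mycoplasmas, but it answers a different question.

Could the quarry bias a choanal sample? Inhaled limestone dust might reach the cleft, and calcium can inhibit PCR, which could make those birds look less often colonised. But we are testing extracts, and the internal control will expose appreciable inhibition, so a failed reaction won't count as a negative. Could grazing debris give false positives through related bacteria? Sequencing the products covers that. Loss of viability at −20 °C doesn't matter either, because we only need preserved DNA.

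So we should swab the choanal cleft in every bird. One of us holds the goose upright with its wings contained and gently opens the bill, while the other passes a fine flocked swab past the tongue without touching it. We insert the tip a few millimetres into the cleft, until the flock lies against the lining, and rotate it gently about five times while drawing it along the slit. We then withdraw it cleanly, snap it into the 1 mL of preservative, and cool and freeze it as planned.

With the same technique at both locations, we can be fairly confident of a fair comparison. One swab will miss some light carriers, but we have no good reason to expect that to differ between the flocks.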